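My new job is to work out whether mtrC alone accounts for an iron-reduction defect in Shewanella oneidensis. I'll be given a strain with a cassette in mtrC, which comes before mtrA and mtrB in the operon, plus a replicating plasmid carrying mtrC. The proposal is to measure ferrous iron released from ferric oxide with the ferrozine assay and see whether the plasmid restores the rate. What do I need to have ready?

Antibodies to MtrA and MtrB come first. The cassette may silence both, and I can't assume they'll stay off once I add mtrC. In Clostridium cellulolyticum, one cipC plasmid brings back downstream Cel48F in one insertion mutant. Whether Shewanella does anything similar is something I'll have to measure.

An empty vector won't tell me, because that strain would lack the supplied and downstream proteins together. Matching transformants won't either, as people find that the effect can run through all of them.

So I'll take wild-type, mutant, empty-vector and complemented cells from the actual iron assays and blot equal amounts, with diluted wild type to check sensitivity. If the mutant's downstream RNA and proteins prove normal, ordinary complementation is enough. If both proteins stay absent while reduction recovers, I can also credit mtrC.

If either comes back, the rescue is ambiguous. I'll look for an equally polar allele that leaves MtrC functional. Failing that, I'll try deleting mtrA and mtrB and complementing again, and claim that MtrC works without them only if that strain recovers.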